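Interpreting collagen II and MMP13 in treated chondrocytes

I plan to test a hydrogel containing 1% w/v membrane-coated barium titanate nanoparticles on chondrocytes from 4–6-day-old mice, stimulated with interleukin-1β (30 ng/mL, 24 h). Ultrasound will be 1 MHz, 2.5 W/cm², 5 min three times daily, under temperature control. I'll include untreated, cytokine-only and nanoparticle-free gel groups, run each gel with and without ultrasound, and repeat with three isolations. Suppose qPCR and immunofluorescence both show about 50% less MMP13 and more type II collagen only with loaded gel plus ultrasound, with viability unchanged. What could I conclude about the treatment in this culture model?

The obvious reading is that the nanoparticles and ultrasound together counter the catabolic response to interleukin-1β. Ultrasound at 2.5 W/cm² could heat the cultures or affect cells directly, but temperature is controlled and the nanoparticle-free gel receives the same exposure without benefit. Loaded gel alone also does nothing. Cell loss is a poor explanation because viability is unchanged and collagen II rises while MMP13 falls, at both RNA and protein levels.

The reading therefore holds. If consistent across your three isolations, the result shows that ultrasound-activated loaded gel roughly halves MMP13 and supports type II collagen expression in cytokine-stimulated neonatal mouse chondrocytes, a protective effect in this culture model.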